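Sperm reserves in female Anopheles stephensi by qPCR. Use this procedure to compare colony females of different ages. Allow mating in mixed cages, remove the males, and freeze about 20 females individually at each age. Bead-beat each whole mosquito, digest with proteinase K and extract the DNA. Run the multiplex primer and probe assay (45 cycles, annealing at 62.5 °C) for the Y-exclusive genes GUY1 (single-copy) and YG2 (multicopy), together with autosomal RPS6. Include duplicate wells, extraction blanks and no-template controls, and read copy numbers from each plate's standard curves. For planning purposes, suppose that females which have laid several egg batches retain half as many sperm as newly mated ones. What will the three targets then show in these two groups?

GUY1 and YG2 will each show about half as many copies in the females that have laid several batches, which means amplification roughly one cycle later. YG2 will cross threshold earlier than GUY1 in both groups. RPS6 will be strong in both and will not track sperm loss.

Females have no Y chromosome, so the Y targets count the Y-bearing half of their stored sperm. Laying draws on X- and Y-bearing sperm alike, so halving the reserve halves both signals. The multiple copies of YG2 improve sensitivity without changing that ratio. RPS6 comes overwhelmingly from the female's own tissues and confirms successful extraction, although it may shift somewhat with ovarian state.

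Could female DNA or traces of males on the body supply the Y signal instead? An off-target product would need to match both primers and a probe, and to do so for two separate Y-exclusive genes, which is unlikely. Surface contamination would have to rival roughly hundreds of Y-bearing sperm or more. Shed scales and brief contact leave very little nuclear DNA, and the males have been removed before sampling. Neither source should materially alter a twofold difference.

Individual females will overlap because they receive different amounts of sperm, so compare the groups of 20 using log copy numbers. Expect an older-to-newly-mated ratio near 0.5 for both Y genes, and double the GUY1 copies per whole extract to estimate the sperm recovered.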